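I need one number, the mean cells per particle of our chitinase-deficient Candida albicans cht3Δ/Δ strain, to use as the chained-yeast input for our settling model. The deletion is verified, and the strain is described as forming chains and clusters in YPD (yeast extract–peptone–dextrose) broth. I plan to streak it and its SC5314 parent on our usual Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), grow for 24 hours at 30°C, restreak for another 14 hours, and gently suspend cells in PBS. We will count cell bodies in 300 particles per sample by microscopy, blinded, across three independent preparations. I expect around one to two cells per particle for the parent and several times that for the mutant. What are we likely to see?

The expectation rests on a reasonable mechanism. Cht3 helps digest the chitin joining mother and daughter, so its loss should leave cells attached, and verification of the deletion removes doubt about the genotype. If the defect is expressed on these plates, the parent should give mostly singles and budded pairs, and the mutant should give larger groups.

The measurement seems able to detect that. Gentle suspension in PBS is unlikely to break intact septa. Cells scraped from agar can stick together, but the parent provides a reference for such clumping, and growth at 30°C without serum should keep hyphae uncommon. Blinded counts of 300 particles would give a standard error of about 6% per preparation even if the standard deviation equalled the mean, which is ample for a severalfold difference.

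The weaker step is assuming that a phenotype described in YPD broth carries over to Winge agar. Chain length reflects how quickly cells bud relative to how quickly their connections are lost. Standard YPD has ten times the glucose, about three times the yeast extract, and peptone as well, so it supports rapid, repeated budding. On Winge agar, crowded parts of a streak may become nutrient limited within 14 hours. Division would then slow, while remaining wall-degrading enzymes, including other chitinases, would have more time to separate cells. The initial 24 hours on the same medium gives no assurance of a chained inoculum either.

A correctly deleted strain could therefore give mostly singles, pairs and small groups, with a mean much closer to the parent's than expected. Chains might persist, but nothing stated establishes that they do on this medium. Three preparations could agree closely and still supply a number that poorly represents chained yeast, because all would share the same growth conditions.

I would expect roughly one to two cells per particle for the parent, but would not count on several times that for the mutant from these plates. Since the aim is a chained-yeast input, grow both strains in YPD broth at 30°C, harvest at one fixed density in exponential growth, and keep the suspension and counting as planned. Use the resulting mutant mean as a value specific to those conditions.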